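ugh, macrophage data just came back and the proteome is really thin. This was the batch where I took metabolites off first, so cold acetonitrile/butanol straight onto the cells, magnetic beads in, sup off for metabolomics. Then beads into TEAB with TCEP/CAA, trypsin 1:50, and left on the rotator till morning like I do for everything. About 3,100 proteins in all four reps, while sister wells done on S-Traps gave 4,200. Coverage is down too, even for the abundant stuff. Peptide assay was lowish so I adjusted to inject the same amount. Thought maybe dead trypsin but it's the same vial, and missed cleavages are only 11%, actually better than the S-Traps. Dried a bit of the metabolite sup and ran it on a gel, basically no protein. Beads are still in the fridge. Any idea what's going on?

My bet is that much of your protein is still on the beads, undigested. Acetonitrile/butanol on intact cells makes a dense aggregate, and TEAB on a rotator, presumably at room temperature, probably won't open it up the way SDS does before an S-Trap. Trypsin cuts what it can reach, so missed cleavages look good while yield and coverage fall. Injecting the same amount can't restore what never came off, and your gel largely rules out loss to the sup.

The beads should settle it. Rinse a portion from one rep, heat in reducing SDS sample buffer at 95 °C for 10 minutes, and run a gel. A strong ladder or smear, or material stuck in the well, supports this. Ignore trypsin at about 24 kDa.

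If protein is there, you may be able to rescue the batch. Resuspend the remaining beads in 50 to 100 µL of 1% sodium deoxycholate in 100 mM TEAB, heat at 95 °C for 5 minutes and bath sonicate until dispersed. Cool, add trypsin at 1:50 and Lys-C at 1:100, and shake overnight at 37 °C and about 1,000 rpm. Remove the beads, acidify to 1% TFA, spin out the deoxycholate and desalt. Treat all four alike and pool each with its first digest in matching proportions.

Next time, don't let the beads dry, and digest hot with a heat-stable rapid trypsin, as your usual one may not tolerate it. Per 100 µg of protein, use 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM CAA. Shake at 60 °C and 1,000 rpm with enzyme at 1:10 for 40 minutes or 1:25 for an hour, then remove the beads, acidify and desalt. This suits bare silica but is less certain on other beads, so check identifications and coverage against sister wells. With ordinary trypsin, try the deoxycholate digest from the start, with TCEP/CAA in the heating step.

If the gel is blank, peptides may be sticking to the beads, especially if they are bare silica, so rinse with 2% DMSO and then 0.1% TFA and inject a little of the desalted rinses. Also, if you extracted in the wells, fixed cells may have stayed on the plastic. An SDS rinse of an extracted well will show that, and thorough scraping fixes it.

The dependable fallback is to take metabolites off as before, dissolve the precipitate in 5% SDS with heat and sonication, and put it through your S-Traps.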